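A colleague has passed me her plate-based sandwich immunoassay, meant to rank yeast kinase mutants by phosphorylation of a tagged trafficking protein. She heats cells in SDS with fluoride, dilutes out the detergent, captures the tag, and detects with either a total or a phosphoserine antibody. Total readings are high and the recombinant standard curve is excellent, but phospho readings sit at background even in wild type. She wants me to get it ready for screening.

Capturing more protein is tempting, but the plate already enriches it. What nobody has tested is the lysis. Cells heated in SDS can lose a phospho-specific signal and keep the total signal, fluoride notwithstanding. Her standards enter after that step and would look excellent regardless. My first experiment therefore compares extractions.

1. I will divide one wild-type culture in two, spin at 4°C, and freeze the pellets immediately in liquid nitrogen.
2. One pellet will follow her protocol. I will take up the other in 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, and 50 mM NaF, with protease inhibitors.
3. I will beat it with 0.5 mm glass beads for three one-minute bursts, icing in between and aiming for 5 µg of protein per µl. If I need denaturing lysis, I can use 8 M urea.
4. I will add her SDS buffer to this extract, keep half unheated, and put half at 95°C for five minutes.
5. I will dilute all three preparations to matching detergent and protein levels and compare phospho-to-total ratios on one plate. I will also blot 50 µg of each, since wells cannot show molecular weight.

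Signal confined to bead lysates would mean her blank depended on preparation. If heating removes it, the screen runs unheated. If both halves keep it, I suspect another part of her extraction. If nothing reads positive, I will add phosphorylated standard before lysis to check recovery, then revisit enrichment and growth conditions.

I will trust a recovered signal only if it is missing from a viable site mutant and from excess unphosphorylated protein, and if the band shifts with the tag.

This concern rests on little evidence, and heat has not been shown to remove the phosphate itself. Cold lysis can also leave phosphatases active, so it has to outperform her protocol to replace it.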